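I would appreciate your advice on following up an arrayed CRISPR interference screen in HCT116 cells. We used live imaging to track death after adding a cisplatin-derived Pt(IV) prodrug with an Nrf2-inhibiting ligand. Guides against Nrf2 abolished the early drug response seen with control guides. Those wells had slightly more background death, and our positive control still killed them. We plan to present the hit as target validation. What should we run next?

Silencing Nrf2 could protect cells by slowing prodrug reduction, which your background and positive control cannot exclude.

Rebuild the knockdown and control populations, image for longer, and include free cisplatin, which needs no reductive step. Base your decision on platinum measurements at early and late times. Total cellular platinum gives uptake, and the fraction bound to DNA tracks release. The hit supports target dependence only if both are preserved.

Do not infer activation from glutathione, because protein cysteines may be responsible. Reports on this chemistry disagree, so test your own molecule.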